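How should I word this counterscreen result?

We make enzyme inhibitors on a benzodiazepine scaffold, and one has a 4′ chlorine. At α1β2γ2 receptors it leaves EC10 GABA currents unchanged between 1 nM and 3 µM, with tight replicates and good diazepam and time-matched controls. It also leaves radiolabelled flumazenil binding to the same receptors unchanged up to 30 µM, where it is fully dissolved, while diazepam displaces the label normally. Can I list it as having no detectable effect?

Most people would normalise to the GABA control and report no detectable modulation, and that is right here.

The time to hesitate is when a compound might be potentiating through the classical benzodiazepine site while inhibiting through another. Those effects can cancel, with 4′-halogenated compounds being particular suspects. You would then record a full curve in flumazenil and look for currents below the GABA-plus-flumazenil response.

Your binding result removes that concern. The compound does not displace a classical-site ligand even at ten times your highest recording concentration, so it is not appreciably occupying that site during the recordings. There is no potentiation there for flumazenil to remove. You can also skip diazepam competition, because you have already addressed silent binding.

Plot the corrected current ratios with confidence intervals, and do not force an EC50 fit through them. Write "no detectable modulation of α1β2γ2 currents at EC10 GABA up to 3 µM", and give the binding result alongside it. Keep the claim to that subtype and concentration range.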